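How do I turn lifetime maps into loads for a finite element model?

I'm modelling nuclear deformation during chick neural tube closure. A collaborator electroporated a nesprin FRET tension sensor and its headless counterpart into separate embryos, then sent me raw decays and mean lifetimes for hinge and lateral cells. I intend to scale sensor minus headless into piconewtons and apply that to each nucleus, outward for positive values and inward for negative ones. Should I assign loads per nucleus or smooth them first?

Settle the zero before either, because it could flip the direction of your loads. Headless constructs generally give shorter lifetimes than intact sensors. However, with nesprin-2G and NEMP1 in mouse embryos, the truncated form can read longer even though the sensor is under tension. Your rule would turn that pull into a push. This is known from just one laboratory, so have your collaborator check in chick.

Ask whether headless sits at the envelope, holds steady between hinge and lateral cells, and averages below the sensor. Ask also for a donor-only sample, which should have the longest lifetime, and for Rho-kinase inhibition, which should lower the sensor's lifetime against vehicle. Headless is a usable baseline only if it passes and relaxation brings the sensor closer to it.

Redo those means too, as they may include fast autofluorescence. Fit A·exp(−t/τauto) + B·exp(−t/τsignal), with the instrument response, to the entire image. Freeze τauto and the response, refit each envelope's pooled photons and retain τsignal.

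None of this calibrates piconewtons. Leave absolute load as a free parameter, and use the sensor's hinge-versus-lateral difference across embryos to constrain which region bears more.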